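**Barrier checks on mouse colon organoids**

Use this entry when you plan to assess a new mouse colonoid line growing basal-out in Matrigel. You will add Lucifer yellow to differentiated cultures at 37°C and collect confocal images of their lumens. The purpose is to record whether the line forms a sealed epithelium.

1. Don't equate brightness with leakage, because intact, suspended basal-out human jejunal enteroids accumulate this dye. Labs' results differ, and embedded mouse colonoids need their own check.
2. Load, then wash three times in dye-free, calcium-containing medium, since residual dye could conceal leaks.
3. Follow bright lumens with and without 2 mM EDTA for 30 minutes, which opens junctions.
4. If many are dark, image another well in dye before and after EDTA, since washing may have emptied them.
5. Choose retention if dye stays until EDTA, or exclusion if it enters only afterward.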